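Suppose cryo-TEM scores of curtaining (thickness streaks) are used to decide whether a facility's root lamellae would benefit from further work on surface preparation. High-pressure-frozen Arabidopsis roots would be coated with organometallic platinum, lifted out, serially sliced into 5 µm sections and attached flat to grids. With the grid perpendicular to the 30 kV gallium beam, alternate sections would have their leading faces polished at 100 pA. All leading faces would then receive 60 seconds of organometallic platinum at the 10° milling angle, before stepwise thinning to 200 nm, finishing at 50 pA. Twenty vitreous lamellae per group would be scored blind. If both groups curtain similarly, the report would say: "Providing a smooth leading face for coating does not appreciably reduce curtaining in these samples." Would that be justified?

Your alternating allocation should balance position along the root, and blind scoring with identical thinning makes the comparison fair. Twenty lamellae per group could reveal a large benefit, although a null result would only exclude effects outside its confidence interval. Your sentence also depends on the polishing having actually produced a smooth face.

Low-current polishing normally works because the beam enters through an even protective cap before reaching the material beneath. Your roots start with such a cap, but serial slicing exposes new surfaces. Once a section lies flat and the grid is perpendicular to the beam, the beam enters through its broad, freshly cut surface, which the original platinum does not cover. Slicing ridges, redeposited material or frost there can propagate as grooves down the leading face, and cell walls and vacuoles can add relief by milling at different rates. Using 100 pA should lessen this, but does not replace the cap, although results differ between labs on whether an uncapped polish is enough to suppress curtaining.

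The subsequent 60 seconds of platinum protects the face during thinning, but it arrives too late to protect the polish, and may follow any grooves rather than level them. You could therefore be comparing two similarly rough faces. They would curtain alike even if a truly smooth face helped considerably, and the final TEM scores could not distinguish that from smoothness being unimportant. The facility might then abandon the very preparation work it needs.

So the sentence would not be justified, and a null result would speak only to this particular unprotected polish. To test smoothness, add a platinum coat to the exposed upper surfaces of both groups after attachment and before polishing. Then image the leading faces by low-dose SEM before the 10° coating, to confirm that the polished ones really are smoother than the controls. With that difference established, thin and score them as you planned.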